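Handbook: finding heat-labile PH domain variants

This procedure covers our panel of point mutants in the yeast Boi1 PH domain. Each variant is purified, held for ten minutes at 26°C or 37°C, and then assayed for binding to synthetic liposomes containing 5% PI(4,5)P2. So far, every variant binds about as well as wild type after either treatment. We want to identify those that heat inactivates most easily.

The usual approach is to go hotter, which can miss mutants in living yeast because heat responses may compensate for a defect. Some boi1 cells fail at 35°C but grow at 37°C, possibly through increased PI(4,5)P2. Purified protein and synthetic liposomes cannot mount that response, so proceed normally.

1. Raise the treatment temperature in steps, since stronger heating exposes unstable folds.
2. Keep the heating time and liposome batch constant, so that results are comparable.
3. Keep variants that lose binding before wild type does, because these are the more labile ones.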